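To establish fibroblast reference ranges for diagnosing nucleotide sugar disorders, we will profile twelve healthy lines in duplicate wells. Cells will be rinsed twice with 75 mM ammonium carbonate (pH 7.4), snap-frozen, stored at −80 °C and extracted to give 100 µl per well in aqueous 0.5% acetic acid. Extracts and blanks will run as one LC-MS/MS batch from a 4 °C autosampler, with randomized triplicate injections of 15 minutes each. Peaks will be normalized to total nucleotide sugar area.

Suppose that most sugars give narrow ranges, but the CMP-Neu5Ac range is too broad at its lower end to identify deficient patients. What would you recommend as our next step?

I notice that only one sugar misbehaves, and mainly downward. CMP-Neu5Ac is unusually acid-labile, because its phosphate is attached to the ketosidic carbon of sialic acid and readily leaves, giving CMP and free Neu5Ac. The UDP and GDP sugars are much more robust. Unbuffered 0.5% acetic acid is at roughly pH 3.

How long do the extracts sit in it? Twelve lines, two wells and three injections make 72 runs, or 18 h before counting blanks. Cooling slows hydrolysis, but at that pH I would expect appreciable loss over such a period. Samples therefore differ in acid exposure as well as biology. Normalization cannot cancel this, because the total is dominated by stable sugars. Randomization merely turns the drift into scatter, and a patient sample injected promptly would be compared with partly degraded references, potentially hiding a deficiency.

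Could the healthy lines really vary this much, perhaps through confluence or uptake of serum sialic acid? They could contribute, but the narrow ranges of the other sugars make me favour decay. The explanations are also easy to separate, since biology cannot make successive injections from one vial decline.

My next step would be to plot the existing CMP-Neu5Ac fractions against injection time within each well, expecting a consistent fall. I would confirm it by splitting a fresh pooled extract between 0.5% acetic acid and near-neutral ammonium acetate and injecting both over 24 h at 4 °C, watching for rising CMP and Neu5Ac. I would then rebuild the range from fresh, neutral extracts, thawed in small sets within a validated stability window, ideally with labelled CMP-Neu5Ac added at extraction. I would not use the current lower limit, add more donors or abandon the marker before doing that.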